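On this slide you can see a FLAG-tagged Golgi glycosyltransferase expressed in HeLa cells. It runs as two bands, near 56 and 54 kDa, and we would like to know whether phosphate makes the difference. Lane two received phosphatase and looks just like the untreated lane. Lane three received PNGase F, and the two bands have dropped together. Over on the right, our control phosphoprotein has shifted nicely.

Would you cross phosphorylation off? You need a fourth lane first, because a pair that survives each enzyme can still collapse under both. Perhaps the sugars disguise the shift, or perhaps sugars or folding bury the phosphate. That control on the right tells you only that the enzyme works on the control.

So prepare four matched tubes: no enzyme, each enzyme singly, and both. Put protease inhibitors in and leave phosphatase inhibitors out. Denature them all, tame the SDS with nonionic detergent, and let PNGase F act before the phosphatase and its cofactors go in.

Now look hardest at PNGase F alone beside the double digest. If two bands become one carrying their combined intensity, phosphate probably made the gap. Repeat with phosphatase inhibitors, and the gap should stay open. If two bands remain after complete digestion, consider cleavage, O-glycans, or another start site, remembering that some phosphate resists removal.

We have little evidence on how often single digests mislead, so let that fourth lane answer for your own protein.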